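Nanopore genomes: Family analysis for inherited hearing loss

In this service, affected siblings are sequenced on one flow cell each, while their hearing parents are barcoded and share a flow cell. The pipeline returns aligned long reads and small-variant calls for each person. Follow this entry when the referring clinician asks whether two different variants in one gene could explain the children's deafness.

1. Search genome-wide for genes with two or more rare heterozygous coding or splice-region variants common to the siblings. Leave the parents out initially, since shallower coverage and homopolymer errors can hide their alleles.
2. Bring in parental calls for ranking and phasing, because causal pairs should occupy opposite haplotypes.
3. Where neither parent has a call, open both parents' alignments before excluding anything. A reported reference genotype may conceal reads like the children's, and low depth cannot rule out carriage.
4. Sanger-sequence retained candidates throughout the family to separate inherited alleles from recurring basecalling errors.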